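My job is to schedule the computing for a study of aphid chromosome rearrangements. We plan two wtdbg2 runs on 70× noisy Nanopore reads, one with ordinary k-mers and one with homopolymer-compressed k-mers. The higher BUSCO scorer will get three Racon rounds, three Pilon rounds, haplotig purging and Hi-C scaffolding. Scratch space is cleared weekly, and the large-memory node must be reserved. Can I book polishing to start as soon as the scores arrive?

That timetable lets one number decide which of two outputs survives. This costs nothing if the loser is a subset of the winner, but methods with different blind spots can earn nearly equal marks by getting different parts right.

These two seed types probably pick up different read overlaps, and their assemblies can differ both in which genes they hold and in where their contigs end. By polishing the winner straight away, I could lose gene markers and joins that we need to locate rearrangements. Going back for them would mean repeating all six rounds, because merging belongs before polishing.

I'll therefore leave a gap before the reservation and copy both drafts off scratch. In that gap I'll compare BUSCO identifiers from identical searches, and align the drafts to look for bridged breaks. The number of genes complete only in the loser, divided by the number searched, roughly caps the completeness I could gain.

If the loser adds neither genes nor joins, polishing can start. Otherwise I'll run quickmerge, with the fuller draft as query, since the product can surpass both. The node gets the merged draft if, compared with both before any polishing, it is more complete and more contiguous without inflated size or duplication.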